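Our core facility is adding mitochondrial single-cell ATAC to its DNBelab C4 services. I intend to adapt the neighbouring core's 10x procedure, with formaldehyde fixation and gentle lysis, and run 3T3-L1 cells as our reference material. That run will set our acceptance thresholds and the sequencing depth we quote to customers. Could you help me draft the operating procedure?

Thresholds taken from that run would enshrine poor recovery as normal and inflate your sequencing quotes. Formaldehyde-fixed 3T3-L1 cells give only about 10–20% mitochondrial fragments on C4. Write the procedure around methanol, which delivers about 60–70% and higher transcription start site (TSS) enrichment.

1. Set the centrifuge to 4°C and 5 minutes.
2. Fix with 1 mL of precooled absolute methanol (10 minutes, on ice).
3. Collect at 300 × g, resuspend gently in 1 mL of cold PBS, and collect again.
4. Permeabilize (10 minutes, on ice) with 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
5. Add 1 mL of matching NP-40-free buffer at pH 7.4. Collect and wash twice at 400 × g.
6. Count with DAPI in PBS containing 1% BSA, then start the C4 ATAC kit.

Mask nuclear mitochondrial copies in your pipeline's reference. Before launch, split a human–mouse mixture between fixatives at equal lysis and shallow depth. Look for more unique mitochondrial fragments per cell, adequate nuclear fragments and TSS enrichment, and no more than about 1% cross-species mitochondrial DNA. Base your thresholds and prices on a methanol run that passes.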